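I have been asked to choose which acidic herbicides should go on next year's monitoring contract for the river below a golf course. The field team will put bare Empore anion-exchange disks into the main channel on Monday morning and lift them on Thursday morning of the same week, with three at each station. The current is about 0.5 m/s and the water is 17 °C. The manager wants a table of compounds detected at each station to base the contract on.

Will the disks come back fit to extract? Uncovered disks in a current like this can start losing their structure at around seven days, after which even handling them is troublesome. That figure is only a rough guide from limited evidence. But Monday to Thursday is three days, within the one to four days that suit bare disks, and the manager only needs detections. Their faster uptake helps here, so I'll go ahead as planned.

1. I'll condition the disks with acetone, methanol, water, 1 M sodium hydroxide and water again, and send them out wet, with an extra as a field blank.
2. Before the samples return, I'll spike spare disks with the candidate herbicides, dry them and elute with 10 mL of 9:1 ethyl acetate/acetic acid to check recovery. I'll watch clopyralid, because acids with a pKa near 2 can come off poorly, probably through binding too tightly.
3. The team will install and lift the disks on schedule, noting the times and the state of each one as usual.
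4. I'll dry and elute the field disks and blank in the same way, evaporate every trace of acetic acid, methylate, and analyse them against standards.
5. I'll score a compound as present when its identity is confirmed and its signal clears both the blank and the detection limit. Then I'll check that the three disks at each station agree.
6. I'll tabulate detections by station, flagging any compound whose recovery was too low for a negative to mean much.

Confirmed compounds go on the proposed contract. I don't need sampling rates for that decision. I'll mention that the table describes those three days, so products sprayed in other seasons may also deserve a place.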